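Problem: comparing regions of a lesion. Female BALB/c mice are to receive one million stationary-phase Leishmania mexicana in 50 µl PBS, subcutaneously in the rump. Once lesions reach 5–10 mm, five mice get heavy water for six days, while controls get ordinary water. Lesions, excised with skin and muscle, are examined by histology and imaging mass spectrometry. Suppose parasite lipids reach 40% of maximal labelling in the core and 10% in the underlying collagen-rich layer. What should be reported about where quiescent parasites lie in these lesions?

An amastigote in either region sits within a host cell whose water exchanges rapidly with body water. Collagen is no meaningful barrier, and even poorly perfused tissue equilibrates over millimetres within hours. Access would have to be delayed for most of the six days to explain a fourfold labelling difference. Likewise, the minutes between excision and freezing are too short to rewrite the accumulated lipid label. The deep parasites therefore really made less new lipid while in the mouse.

A large subcutaneous inoculum might have helped parasites reach that deep layer, which could be less occupied after a small intradermal dose. However, by the time labelling starts, the parasites have lived in an established lesion for weeks, and their synthesis reflects those surroundings. The route limits extrapolation to natural infection, but cannot change where slow parasites lie in these particular lesions.

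Each regional value also averages many individual histories. Assuming simple exponential replacement, 40% labelling in six days gives a half-labelling time of roughly eight days, whereas 10% gives roughly forty days. A nondividing parasite still repairs its membranes, so the deep value is compatible with little or no division. The core value could reflect either uniformly moderate activity or a mixture of active and dormant cells, which leaves the regional ranking intact.

The report should state that, in this high-dose subcutaneous model, quiescent or very slowly growing parasites are enriched in the collagen-rich layer beneath the core, where fractional lipid synthesis is roughly fivefold slower. The core is more active on average, although it may also contain quiescent parasites.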